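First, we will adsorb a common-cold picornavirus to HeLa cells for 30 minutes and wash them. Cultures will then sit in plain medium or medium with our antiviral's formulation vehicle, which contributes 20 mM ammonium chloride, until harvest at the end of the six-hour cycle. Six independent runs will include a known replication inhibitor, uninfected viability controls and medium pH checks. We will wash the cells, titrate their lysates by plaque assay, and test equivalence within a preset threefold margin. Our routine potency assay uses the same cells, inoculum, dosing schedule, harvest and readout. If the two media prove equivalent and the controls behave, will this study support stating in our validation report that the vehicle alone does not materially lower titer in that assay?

Ammonium chloride is a weak-base treatment as well as a formulation ingredient. With a pKa near 9.25, roughly one percent is uncharged ammonia at culture pH, enough to cross membranes and neutralize endosomes. Many rhinoviruses rely on endosomal acid to uncoat, and normal medium pH would not reveal this effect. Because the vehicle arrives after 30 minutes of adsorption, some virus may already have passed the sensitive step, and a six-hour harvest leaves little opportunity for another round of entry. Equivalence could therefore occur even though earlier exposure would inhibit infection.

Does that undermine the proposed statement? The routine assay uses the same cells, inoculum, dosing schedule, harvest and readout. Any entry step that escapes the vehicle here escapes it there too, and any effect on late entry or replication will appear in this comparison. The claim is confined to that assay, so the timing is appropriate.

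The salt also adds about 40 milliosmoles per liter and can swell acidic vesicles, possibly stressing the cells. If that reduced yield, the titration would register it, while the viability controls would expose overt toxicity. Carryover could inhibit the plaque assay itself, but washing and serial dilution should leave far less than the millimolar concentrations needed to neutralize endosomes.

I also wonder whether residual inoculum could create a floor that makes both arms look alike. The known replication inhibitor addresses this, since a clear drop shows that the measured titer reflects new virus and can fall. Nor would noise manufacture equivalence. Threefold is about 0.48 log units, and greater scatter across six runs widens the confidence interval, making it harder to fit within that margin.

Yes, if equivalence is met and the controls behave, I am confident the study supports stating that the vehicle alone does not materially lower titer in your routine potency assay, as judged by the preset threefold margin. It tests exactly the conditions the statement covers, so proceed as planned.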